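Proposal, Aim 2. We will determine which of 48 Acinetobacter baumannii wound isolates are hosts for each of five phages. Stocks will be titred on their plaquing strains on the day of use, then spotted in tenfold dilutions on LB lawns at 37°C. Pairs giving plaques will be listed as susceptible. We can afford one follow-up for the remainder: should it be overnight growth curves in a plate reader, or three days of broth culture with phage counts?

Review. Decayed stocks are the usual worry with negative spots, but same-day titration takes care of that. My concern is that the applicants want to know whether something happens, and would judge it by a later consequence. Any such test loses the cases in which the event occurs and the consequence doesn't follow. In white blood cells carrying the parasite Theileria, for instance, a drug can cut parasite numbers while the cells keep dividing, so a screen based on cell growth discards it.

Here the event is phage replication. A plaque also requires visible spread through a lawn, and a depressed curve requires enough killing to slow a whole culture. A real host could fail both tests, and their agreement would lend false confidence to a host range that is too narrow.

I recommend the phage counts. For unknown reasons, A. baumannii strains showing no effect, or only clearing, on agar can support replication in broth. For each such pair, add about 10^4 PFU/ml to triplicate cultures, grow for three days with daily 1:100 transfers, and titre filtrates on the plaquing strain. Include known-host, phage-only and bacteria-only controls. Two transfers leave about 1 PFU/ml of the input, so titres well above that, with clean controls, should be recorded as replication in liquid.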